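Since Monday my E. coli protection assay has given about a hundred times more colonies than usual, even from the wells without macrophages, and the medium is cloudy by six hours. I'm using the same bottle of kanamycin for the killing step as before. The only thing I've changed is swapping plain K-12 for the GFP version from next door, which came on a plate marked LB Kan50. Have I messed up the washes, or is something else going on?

Your washes are probably fine. The GFP strain came on Kan50, so it is kanamycin resistant, most likely through the marker on its GFP plasmid. It survives your killing step and grows in the medium, explaining both the cloudiness and the colonies without macrophages.

Switch to gentamicin, typically 50 to 100 µg/ml for one hour. Then wash well and continue without antibiotic, since macrophages take up the drug over time, which may lower intracellular counts. If plated supernatants show regrowth, use the lowest maintenance dose that stops it, often 10 µg/ml or less. The usual kanamycin markers don't protect against these doses, but ask next door for the plasmid map and any other resistances. Keep kanamycin in the overnight culture to maintain the plasmid, then wash the bacteria before infection.

Before using more macrophages, put your usual inoculum of each strain into cell-free assay medium with kanamycin, gentamicin or no antibiotic. After the killing period, pellet, wash and plate. Kanamycin should kill only plain K-12, whereas gentamicin should reduce both by at least 99.9%. If the GFP strain survives gentamicin too, streak it out to check for a mixed culture and retest a single green colony with fresh antibiotic. Plain K-12 remains your fallback.

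Exclude the runs since Monday, because extracellular growth can't be reliably subtracted. When you restart, keep the wells without macrophages and run plain K-12 alongside once, since both the new antibiotic and GFP expression could shift your usual counts.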